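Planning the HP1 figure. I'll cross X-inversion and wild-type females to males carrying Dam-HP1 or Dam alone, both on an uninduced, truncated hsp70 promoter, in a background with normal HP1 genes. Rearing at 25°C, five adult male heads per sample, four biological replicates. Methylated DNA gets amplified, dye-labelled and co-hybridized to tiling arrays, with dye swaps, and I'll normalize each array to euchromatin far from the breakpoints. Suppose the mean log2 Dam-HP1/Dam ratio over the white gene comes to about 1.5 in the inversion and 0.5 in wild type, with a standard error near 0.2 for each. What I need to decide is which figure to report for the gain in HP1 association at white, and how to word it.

I start from what the array detects, which is GATC methylation accumulated in head cells. That reflects accessibility as well as HP1 proximity, but each genotype has its own Dam-only reference, which largely removes accessibility and probe effects. The sons take their X from their mothers, so the crosses give the intended comparison. If white gained no HP1, I would expect both normalized ratios to be near 0.5.

Could the fusion itself create the gain? Variegation is sensitive to HP1 dosage, so an addition approaching one gene copy's output would worry me. An uninduced, truncated hsp70 promoter supplies only trace protein, however, against abundant HP1 from two normal genes. Both genotypes also receive the same transgene. I see no realistic route from that to a twofold difference.

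I also wonder what else could hybridize to the white probes. If the transgenes carry a mini-white marker, it would contribute to the shared sequences. That copy would be present in both crosses, so it would tend to dilute a real difference rather than create one. If the marker is there, I can check the probes in the intronic sequence it lacks, but nothing given suggests that the comparison is misleading.

That leaves the subtraction: 1.5 − 0.5 is 1.0 log2 unit, with a standard error of about 0.28. With four replicates per genotype, the 95% interval is roughly 0.3 to 1.7, or 1.2- to 3.2-fold. The 2.8-fold value in the inversion alone includes enrichment already present in wild type, and dividing the logs to get threefold would be wrong.

I would report a twofold gain and write: "Dam-normalized HP1 DamID signal over white was approximately twofold higher in inversion than in wild-type male heads (log2 difference 1.0 ± 0.3, SE; four biological replicates per genotype)." I would describe this as relative association averaged over head cells.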